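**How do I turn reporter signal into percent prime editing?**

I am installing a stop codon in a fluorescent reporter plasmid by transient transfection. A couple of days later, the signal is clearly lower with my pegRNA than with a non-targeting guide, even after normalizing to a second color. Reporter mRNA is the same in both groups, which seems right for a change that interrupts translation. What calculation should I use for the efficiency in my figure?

**Best answer:** Get the efficiency from amplicon sequencing, and add a nickase-only control to interpret the fluorescence. Simply directing a Cas9 nickase to a reporter can modestly reduce its protein with no edit written. A non-targeting guide never takes the editor there, so your comparison credits that reduction to editing.

Your mRNA result does not rule this out, because the effect can leave transcript levels intact. Its mechanism is unknown. The second color accounts for delivery, but you cannot count on it to cancel this background.

1. Repeat the transfection with three matched groups: editor plus non-targeting guide, editor plus your pegRNA, and Cas9 H840A nickase without reverse transcriptase plus your pegRNA. Every pegRNA needs its own nickase group, with the second nicking guide if you use one.
2. Sample DNA and protein together at around 48 hours. For a genomic target, use around 72 hours.
3. Deep-sequence the target. Efficiency is the number of reads containing exactly your edit over all aligned reads. Show indels as a separate value.
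4. Call the normalized signals N for non-targeting, K for nickase and P for prime editor with pegRNA. Calculate total loss as 1 − P/N, background as 1 − K/N, and approximate editing-associated loss as 1 − P/K.
5. Compare that last value with sequencing across replicates, and publish the sequenced value if they differ.

Even modest background matters when editing is low. If you edited a tenth of the copies and targeting removed a tenth of the remaining signal, the apparent efficiency would nearly double.

The 1 − P/K estimate has not been validated. It assumes multiplying effects, equal background from both enzymes and completely dark edited copies, and background may not explain your entire gap. With only your current data, label the figure as protein reduction and say that editing was not measured and is likely lower.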